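To have yeast start production by itself when sugar runs out, you might choose the ADH2 promoter. It works strongly in cells grown on ethanol. Yet in minimal medium, cells that finish their glucose and move on to their own ethanol express it feebly, possibly because they can no longer make much protein.

Or take cereal breeders, who freeze detached leaves and measure fluorescence to rank hardiness. Freshly hardened leaves predict winter survival badly, while late-winter leaves do better, perhaps because their membranes need real frosts first. In each case, the road to the measurement affects the answer.

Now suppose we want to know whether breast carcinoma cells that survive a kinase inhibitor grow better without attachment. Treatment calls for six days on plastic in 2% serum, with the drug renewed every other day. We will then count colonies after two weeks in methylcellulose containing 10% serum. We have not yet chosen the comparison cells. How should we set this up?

Notice the stretch of scarcity before a generous test. Cells don't necessarily recover when plenty returns. Those six days are our glucose exhaustion, or our winter, although frost improves the leaf test and here I'd suspect a handicap. Untreated cells might clone poorly, flattering the survivors.

There is a close precedent. In the colorectal line LS174T, five days in 3% serum nearly wipes out soft agar colonies, and 10% in the agar fails to rescue them. The cause is unknown, so for our line we must check. Grow untreated cells for six days in 2% and in 10%, then plate equal viable numbers together in triplicate. If they clone alike, a serum-matched control will do. If they differ, run drug and vehicle at both levels, and reserve any claim of a broad gain for an increase at both.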